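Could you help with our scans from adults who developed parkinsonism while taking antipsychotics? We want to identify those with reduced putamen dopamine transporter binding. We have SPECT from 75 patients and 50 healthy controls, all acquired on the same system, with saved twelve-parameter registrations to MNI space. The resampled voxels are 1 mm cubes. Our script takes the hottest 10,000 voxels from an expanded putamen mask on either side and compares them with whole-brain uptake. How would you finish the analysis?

Above all, change the script so that it selects **N = round(10,000 × DET^0.6)** voxels per side, where DET is the factor by which registration multiplies that person's volumes.

The reason is that striata vary much less in size than heads do, following roughly intracranial volume^0.4. Once the heads have been made equal, striatal volume is proportional to DET^0.6. Taking 10,000 voxels from everyone restricts you to the intense core in a small-headed patient, and early degeneration may pass as normal. In a large-headed patient, the same count takes in dimmer surroundings and may suggest a deficit that is absent.

To obtain DET, express each saved transform A as a mapping from native millimeters to template millimeters. That means taking out any voxel dimensions and inverting it if your software stores the reverse mapping. Then evaluate |det(A[:3,:3])|. You should see values from about 0.9 to 2.0, centered near 1.4, with the smallest heads at the top. A center near 0.7 suggests reversed matrices, which would worsen the bias.

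Next, check mask capacity. A DET of 2.0 calls for about 15,200 voxels, and the masks must be comfortably bigger than the highest count you use.

Average the selected voxels, divide by whole-brain uptake, and subtract 1. Use each person's lower side. Put the controls through the identical procedure and establish fresh normal limits before classifying patients. Normal ratios fall by around a tenth, so an inherited cutoff would overcall disease.

Finally, regress the controls' old and new ratios on DET. The positive association should fade without disappearing, and the control values should bunch more closely and stand further apart from clearly reduced scans. Do check this, because evidence across cameras is thin and the exponent, drawn from whole-striatum MRI in older people, may not fully correct the putamen. Subtracting a fitted DET trend is an alternative, but I would want a larger control set to estimate that slope.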